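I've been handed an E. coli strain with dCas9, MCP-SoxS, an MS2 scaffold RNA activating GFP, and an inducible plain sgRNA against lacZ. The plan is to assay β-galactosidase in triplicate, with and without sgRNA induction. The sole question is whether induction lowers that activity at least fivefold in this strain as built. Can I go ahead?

I notice two users of one limited resource, which usually means the weaker gets shortchanged. It reminds me of peptide searches, where wrong sequences win spectra away from the true ones.

Here the plain sgRNA might take dCas9 from the scaffold RNA and dim GFP. That explanation is inferred, and not every lab sees the effect. If activation mattered, I'd check with a targetless guide and put the MS2 scaffold on both, since it still represses downstream of a promoter.

But to mislead me, the competition would have to distort something I'm reporting. GFP isn't part of the question, and whatever share of dCas9 the sgRNA gets is part of this strain's true knockdown. Rebuilding would mean testing a different strain. I'll leave the guides alone and run the triplicates.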